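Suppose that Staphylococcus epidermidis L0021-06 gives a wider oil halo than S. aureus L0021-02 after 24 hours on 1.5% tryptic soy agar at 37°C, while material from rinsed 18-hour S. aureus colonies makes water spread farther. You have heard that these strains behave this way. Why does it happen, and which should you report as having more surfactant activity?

**What happens.** These strains do change places under those conditions. S. epidermidis leads by halo and S. aureus by extract, so a halo alone misses the stronger extract.

**Why.** The cause is unsettled. This S. aureus strain may make less soluble phenol-soluble modulins that remain close to the colony. Handling could also be responsible, because the samples differ in age and rinsing. Neither assay has been shown to be the better guide to surfactant production.

**What to do.** Grow three independent cultures of each strain on parallel plates, and read halos at 24 hours. Vortex unsprayed, water-rinsed 18-hour colonies in 500 µL of sterile water for 10 seconds. To control for handling, also suspend unrinsed 24-hour colonies at equal optical density. Place 20 µL of each preparation on Parafilm M, with water and 1% SDS controls, and measure the drops after one minute. The widest is the most active.

If the reversal exceeds replicate error, report both orders with their assays and sampling conditions, and leave the cause unassigned.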